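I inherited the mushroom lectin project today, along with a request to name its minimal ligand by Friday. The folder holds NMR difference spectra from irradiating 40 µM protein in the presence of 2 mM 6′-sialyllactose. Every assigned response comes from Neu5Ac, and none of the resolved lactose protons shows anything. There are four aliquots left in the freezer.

I can't call galactose dispensable yet. Its hydroxyl contacts wouldn't show directly, and overlap could hide others, so it might be silent and still essential. I'll run 2-O-methyl-α-Neu5Ac and 3′-sialyllactose beside the original sugar, each at 2 mM with identical settings. If all three respond, Neu5Ac is enough. If only the original does, galactose and its linkage probably count. Losing just the glycoside would suggest extra contacts, and losing just the isomer would suggest a clash. Any blank goes down as undetectable at 2 mM.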